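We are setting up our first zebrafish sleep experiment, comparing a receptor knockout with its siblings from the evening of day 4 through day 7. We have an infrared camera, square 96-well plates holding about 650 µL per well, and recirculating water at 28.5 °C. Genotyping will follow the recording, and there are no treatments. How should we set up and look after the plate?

The thing to plan around is keeping well under a millilitre of liquid warm for three days. Left exposed, so small a volume loses an appreciable share of its water and none of its salt. A 20% loss, for instance, makes it 25% more concentrated. Daily topping up merely turns that drift into a repeated climb and plunge.

Your fish would live through those swings, and be disturbed at every refill. Larvae kept that way reportedly behave less robustly and flag sooner, probably because of the changing salinity, though nobody has established that. Fading controls could leave you unable to see a sleepy knockout on the last day.

Since you need no access, seal the wells. The larvae tolerate it over this period, whatever one might fear about oxygen. Put one in each well, fill to the rim with embryo medium, dry the rims, and press optical adhesive film firmly around every well. Set thresholds through the film in both light and darkness, and don't feed or refill. Bubbles can interfere with tracking, so use a pilot plate to learn how many spare larvae to load. Note bubbled wells at the start, look again for bubbles and leaks at the end, and exclude them all before comparing genotypes.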